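An unchanged blot can wrongly suggest that a kinase leaves a protein complex alone. If the kinase binds only one complex in a hundred, even drastic remodelling of those barely affects a sample of them all. Generally, a bulk measurement says little about a rare subgroup.

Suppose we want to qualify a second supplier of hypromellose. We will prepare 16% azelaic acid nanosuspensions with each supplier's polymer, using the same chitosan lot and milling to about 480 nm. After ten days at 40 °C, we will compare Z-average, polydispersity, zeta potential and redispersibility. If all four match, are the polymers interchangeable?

This comparison also rests on bulk properties. The ordinary nanoparticles are like the unbound complexes, and the rare subgroup consists of crystals growing into needles. Differences between the polymers could be understated, and we could accept one that permits recrystallisation. Unlike the bound complexes, needles are probably often missing from the measured sample, through settling or sparse sampling, so they must be sought directly.

Matching results would not establish interchangeability. Needles can accompany acceptable values of all four properties, and fine milling and warmth raise the risk. Qualify the polymer as follows.

1. Make independent batches with each polymer, matching initial size so that milling does not confound the comparison.
2. Examine fresh, redispersed samples undiluted at 200× and 500×. Record needles longer than 2 µm as initial failures.
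3. Store the remaining batches sealed for ten days at room temperature and 40 °C, then repeat the microscopy.
4. Accept the new polymer on this screen only if its batches stay needle-free and the other measurements agree.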